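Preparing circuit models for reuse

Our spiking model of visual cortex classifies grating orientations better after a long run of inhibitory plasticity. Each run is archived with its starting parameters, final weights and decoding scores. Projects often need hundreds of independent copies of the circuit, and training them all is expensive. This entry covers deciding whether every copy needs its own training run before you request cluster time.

1. Calculate g, mean inhibitory over mean excitatory charge per spike, before and after training. This shift alone can explain most improvement.
2. Draw untrained weights from the starting distribution and scale inhibition by g_after/g_before. Shuffled trained weights can leave cells under-inhibited, making training look indispensable.
3. With plasticity off and inputs unchanged, compare rates, irregularity and correlations. Adjust g if they differ, so that the comparison is fair.
4. Refit readouts and compare held-out accuracy across seeds. Skip training if scaled copies keep up on your hardest task, since easy tasks can hide differences.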